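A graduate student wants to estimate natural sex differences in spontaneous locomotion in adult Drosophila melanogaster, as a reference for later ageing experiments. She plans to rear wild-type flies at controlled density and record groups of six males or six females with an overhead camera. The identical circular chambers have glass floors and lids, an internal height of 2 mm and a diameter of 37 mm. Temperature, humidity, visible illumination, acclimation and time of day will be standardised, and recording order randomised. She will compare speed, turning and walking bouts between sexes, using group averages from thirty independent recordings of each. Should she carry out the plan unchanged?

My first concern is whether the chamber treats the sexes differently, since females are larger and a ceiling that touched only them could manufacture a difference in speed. A standing fly fits under 2 mm, but must the lid actually pin it to change how it walks? I can't assume so. Identical chambers give the sexes unequal headroom, and neither randomisation nor thirty recordings would remove a bias that follows sex itself.

Geometry takes me no further, and the rest comes from a small amount of experimental evidence. At 2 mm, flies take less straight paths and move more in the centre than at 3 mm, and the locomotor distortion is greater in females, probably because of their size. Her reference would mix natural sex differences with unequal responses to confinement.

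She should therefore change the plan and use 3 mm of internal height for both sexes, keeping it for the ageing work. Group averages from same-sex chambers largely tolerate any extra identity swaps.

To see the effect in her own stock, she can pilot each sex at both heights. For each measure, subtract the 3 mm mean from the 2 mm mean and divide by the larger standard deviation, then compare the female and male shifts. Larger female shifts would indicate that the shallow chamber biases the comparison. She should score the outer 3 mm beside the wall separately from the centre, because whole-chamber averages can hide the change. The rest of her design can stay.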